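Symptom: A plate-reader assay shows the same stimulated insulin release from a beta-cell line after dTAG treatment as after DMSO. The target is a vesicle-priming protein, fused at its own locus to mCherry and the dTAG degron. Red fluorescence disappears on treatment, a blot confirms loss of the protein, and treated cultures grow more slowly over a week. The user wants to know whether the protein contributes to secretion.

The fusion may already be too weak to support secretion, leaving little for degradation to remove. The growth response does not exclude this, since growth may need less activity. Measure secretion from the untagged parent alongside, with and without dTAG. If the DMSO-treated fusion line falls well below the parent, do not call the protein dispensable. Rebuild with only a linker, the degron and HA. Select with a separately expressed marker, genotype clones and verify depletion by anti-HA blot. Small tags can also interfere, so repeat the parental comparison. Keep any fluorescent line that passes it.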